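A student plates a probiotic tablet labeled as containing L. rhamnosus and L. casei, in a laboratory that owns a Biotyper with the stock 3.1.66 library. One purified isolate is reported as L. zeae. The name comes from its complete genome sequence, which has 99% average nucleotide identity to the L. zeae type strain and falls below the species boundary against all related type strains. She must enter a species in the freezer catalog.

1. When should an L. zeae result suggest L. rhamnosus?

It should when a directly spotted probiotic colony scores 1.7 to 2.0 on that stock library. There, L. rhamnosus can miss its own numerous reference spectra, so it is tested for first.

2. Does that concern apply to her isolate?

It does not, because her identification came from a genome comparison, which resolves these species and involves no spectral matching.

3. What should she enter?

She should enter L. zeae and cite the genome result. No L. rhamnosus PCR is needed.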